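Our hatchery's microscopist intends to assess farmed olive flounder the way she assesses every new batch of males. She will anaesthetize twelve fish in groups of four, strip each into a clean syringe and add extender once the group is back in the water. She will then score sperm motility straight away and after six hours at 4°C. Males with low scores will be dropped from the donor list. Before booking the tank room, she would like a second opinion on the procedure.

The step I would change is adding extender after the group is finished. In cultured Senegalese sole, milt collected dry and diluted a few minutes later has lower motility, and keeps less well, than milt drawn straight into extender. If flounder respond similarly, her routine could put good males off the list. The benefit in flounder is unknown, but loading the syringes first is cheap and is a reasonable starting point.

She should put 200 µl of extender in each 1 ml syringe beforehand. Modified Leibovitz is the medium used in sole. After anaesthetizing a male at the hatchery's usual flounder dose, she should massage the testes gently, press along the ducts towards the pore and draw 50 µl of milt directly into the medium. The syringe then goes over ice.

Clean-looking milt should get the same treatment. Undiluted urine is the likely cause of the loss in sole, but dry handling or traces of seawater could be responsible, so an absence of urine is no reason to let a sample wait.

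To score a sample, she should activate 1 µl with 19 µl of seawater and read it immediately, aiming to do so within 30 minutes of stripping. The rest stays at 4°C for the 6-hour reading. A few spare males will cover any that give too little.

Because the species differs and donors will be dropped on these scores, she should also take a dry-collected sample from several of the males, diluting it on her usual schedule and alternating which sample comes first. She can compare motility at 0 and 6 hours, counting the zeros. A tie means either method will do, while poor results from both call for checking the extender and the males.

The working expectation is that preloading does at least as well. Unless the dry samples clearly do better, she should draw up the donor list from the preloaded ones.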